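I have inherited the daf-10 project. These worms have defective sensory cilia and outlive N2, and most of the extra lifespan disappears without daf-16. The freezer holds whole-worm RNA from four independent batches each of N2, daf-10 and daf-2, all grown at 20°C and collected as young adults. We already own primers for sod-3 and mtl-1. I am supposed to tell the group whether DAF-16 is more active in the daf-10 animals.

In young adult daf-10 worms, the DAF-16-like signature consists mainly of repressed targets going down. The usual reporters, sod-3 and mtl-1, stay near wild type, so our existing primers could hand me a false negative.

The choice of genes therefore matters most. I will order primers for dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, expecting roughly a quarter to a half of N2 levels. I will add sodh-1 as a less certain induced candidate and keep sod-3 and mtl-1 for comparison with daf-2, my positive control.

For each batch, I will subtract the mean Ct of three reference genes from the target Ct to get ΔCt. Log2 fold change is −ΔΔCt, where ΔΔCt is mutant ΔCt minus N2 ΔCt. I will average the repressed and induced classes separately. A coherent fall in the first is consistent with activation even if the second is flat.

These genes have other regulators, which I can handle with controls while keeping them in the panel. Many respond to pathogens, so bacterial conditions must match. Several need DAF-12 for their repression, so I will compare daf-16; daf-10 with the daf-16 null, and daf-10; daf-12 with the daf-12 null, alongside daf-10 versus N2. A change counts as DAF-16-dependent only if it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

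If the panel is flat, I will profile genome-wide and run hypergeometric tests on up- and down-regulated genes separately, against several DAF-16 lists plus DAF-12 and pathogen-response lists. Chance overlap is nK/N for n changed genes, K targets and N measured genes. New markers will need qRT-PCR validation.

Finally, I will check lifespan in the doubles, since DAF-12 can affect transcripts without being needed for longevity. My expectations rest mostly on one allele at one age, and whole-worm RNA could hide induction in a single tissue.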